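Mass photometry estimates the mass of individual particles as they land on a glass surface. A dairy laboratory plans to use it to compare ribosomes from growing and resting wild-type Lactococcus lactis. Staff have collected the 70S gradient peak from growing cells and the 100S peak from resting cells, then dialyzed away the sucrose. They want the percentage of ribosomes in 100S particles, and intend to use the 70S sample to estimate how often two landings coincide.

Start from what the gradient selects, which is sedimentation rate during the spin. The 70S band includes V vacant ribosomes and C ribosomes carrying a dimer of long hibernation promoting factor (HPF). Each carrier has an unused binding domain.

If a carrier can later capture a vacant ribosome, as many as min(C, V) dimers can form before measurement. Yield should thus be low with scarce HPF, peak at intermediate amounts, and fall when excess HPF leaves few vacancies. Nothing in this argument depends on the detector.

Double-mass events in the 70S sample may therefore include true dimers, and subtracting them would undercount 100S particles. Estimate coincidences instead with ribosomes from an HPF deletion strain at matching concentration.

For each wild-type fraction, count M events near 2.5 MDa and D near 5 MDa. Each dimer holds two ribosomes, so calculate 2D/(2D+M) and compare it with the mutant value. The result applies to the diluted sample alone.

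The capture model is an inference from limited evidence. Recentrifuge the dialyzed 70S material to see whether a 100S band has appeared.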